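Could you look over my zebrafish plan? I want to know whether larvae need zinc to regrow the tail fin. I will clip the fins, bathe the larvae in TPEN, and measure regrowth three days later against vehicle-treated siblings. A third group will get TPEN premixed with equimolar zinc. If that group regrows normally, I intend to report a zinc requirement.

Your premixed group loses more than its ability to remove zinc. In aerated, zinc-free buffer, TPEN strips Cu(I) from a strong synthetic ligand because oxygen traps it as Cu(II), and zinc preloading blocks that capture. TPEN lowers copper in copper-loaded fibroblasts and may do so in larvae, so rescue cannot identify the metal.

Add the membrane-permeant Cu(I) chelator PSP-2, both free and preloaded with equimolar Cu(I), and score survival throughout. Confirm copper loss before trusting a negative. If free PSP-2 stalls regrowth while the loaded form is inactive and harmless, pursue copper.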